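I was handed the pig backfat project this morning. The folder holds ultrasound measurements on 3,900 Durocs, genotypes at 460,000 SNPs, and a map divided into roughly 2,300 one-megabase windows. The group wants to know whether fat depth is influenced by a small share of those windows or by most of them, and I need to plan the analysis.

The natural first move is to put a flat prior on that share, P, and estimate it from every marker. But with so many SNPs per pig, a common-variance model could answer "nearly all" just by fitting noise, even with matching chains. If I let each window have its own variance, I'd mostly get my starting value back, because tiny variances can substitute for exclusion.

Dropping markers doesn't move the causal loci, so I'll learn P from 50,000 evenly spaced SNPs under one variance. In an active window with m markers, each gets inclusion probability min(1, 10/m). With w windows active, I'll draw P from Beta(1 + w, 1 + 2,300 − w), launching chains from 0.04 and 0.4.

Then I'll freeze P at its posterior mean and bring back the whole panel, using min(1, 2/m) and a recalculated variance prior. Runs at the credible limits will show sensitivity.

Recovery hasn't been established for real traits, so I'll first simulate known proportions on these genotypes. If the pilot misses them, follows its starts or nears one, I'll thin more or report a range of assumptions.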